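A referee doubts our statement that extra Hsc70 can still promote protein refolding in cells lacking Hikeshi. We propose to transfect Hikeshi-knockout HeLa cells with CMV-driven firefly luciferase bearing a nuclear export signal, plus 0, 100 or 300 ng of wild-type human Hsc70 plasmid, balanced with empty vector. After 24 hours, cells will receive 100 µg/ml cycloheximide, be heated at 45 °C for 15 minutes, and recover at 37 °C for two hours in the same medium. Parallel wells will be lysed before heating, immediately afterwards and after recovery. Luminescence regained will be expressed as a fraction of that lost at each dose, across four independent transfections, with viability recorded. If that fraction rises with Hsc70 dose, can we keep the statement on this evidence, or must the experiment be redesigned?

Hikeshi carries Hsc70 into the nucleus during heat stress, so we should first ask whether the extra chaperone can reach our reporter without it. With nuclear luciferase, that would be a real difficulty. Ours bears an export signal and should sit in the cytoplasm, where Hsc70 is made. Since our statement does not claim nuclear refolding, this is a suitable place to test it.

Could luminescence return without refolding? New synthesis is the obvious route, but cycloheximide at 100 µg/ml is present during both heating and recovery. It also prevents newly induced Hsp70 from being made. Better survival could mimic a benefit, but we are recording viability and would see that.

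Might extra Hsc70 merely change how much luciferase is expressed, or protect it during heating? Empty vector balances the DNA, and we measure starting and post-heat activity at each dose. Dividing activity regained by activity lost therefore accounts for differences in both expression and initial inactivation. Hsc70 might help by keeping damaged luciferase in a refoldable state, but that still counts as promoting refolding. Limiting co-chaperones or overly severe heating could flatten the response, though neither would explain a rise with dose.

Do we need wild-type cells alongside? We would if we claimed that refolding is as efficient as normal, or that Hikeshi plays no part. We claim only that extra Hsc70 still helps in its absence, and the knockout cells given empty vector are the right comparison for that.

If the fraction rises consistently across the four transfections with comparable viability, we can confidently keep the statement without redesigning the experiment. We should name the compartment in the wording, saying that extra Hsc70 promotes refolding of heat-inactivated cytoplasmic luciferase in cells lacking Hikeshi.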